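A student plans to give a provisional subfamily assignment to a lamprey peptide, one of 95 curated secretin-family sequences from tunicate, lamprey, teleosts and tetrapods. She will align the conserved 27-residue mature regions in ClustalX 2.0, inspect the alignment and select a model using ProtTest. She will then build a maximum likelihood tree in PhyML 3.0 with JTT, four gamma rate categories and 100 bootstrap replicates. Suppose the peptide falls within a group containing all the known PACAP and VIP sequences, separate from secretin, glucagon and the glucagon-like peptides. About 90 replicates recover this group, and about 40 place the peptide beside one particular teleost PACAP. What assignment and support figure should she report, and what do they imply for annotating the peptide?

It helps to follow what survives from gene to bootstrap figure. Trimming the precursor to 27 residues leaves behind the signal peptide, neighbouring peptides and any C-terminal extension, while translation discards synonymous differences. What remains aligns with few gaps, so residues have little opportunity to end up in the wrong column. Bootstrapping then resamples those columns, omitting about a third each time. A grouping supported by several positions usually survives, whereas one resting on a single substitution often disappears. That fits your 90 and 40.

Could another method, model or nucleotide alignment move the peptide? It could easily reshuffle near-identical neighbours, and bootstrapping does not test model choice. To change the subfamily, however, it would have to overturn the residues shared with PACAP and VIP and favour secretin or the glucagons. That is unlikely with a checked alignment, a selected model and this much support. Nucleotides would add mostly saturated third positions at these evolutionary distances.

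The other risk comes when the tree becomes a name. The teleost pairing fails in about 60 replicates, so it cannot carry a claim of orthology.

She should report a provisional assignment to the PACAP/VIP subfamily with about 90% bootstrap support (100 replicates, maximum likelihood, JTT with gamma rates). That figure describes the group's consistency under resampling, rather than the probability that the assignment is correct. I would annotate it as a "PACAP/VIP-like peptide" and leave its position within the group unresolved. Calling it specifically PACAP or VIP would need further evidence, such as the full precursor and synteny.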